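A comparator chosen for its inactivity may drive the very response under study, and subtracting it then removes part of a real effect. Immunology shows how conditional inactivity can be. The protein MR1 carrying the ligand 6-FP fails to activate T cells when immobilized, but can activate them at high doses when dendritic cells are present. The cause is unknown. A control's silence must therefore be established in the assay where it is used.

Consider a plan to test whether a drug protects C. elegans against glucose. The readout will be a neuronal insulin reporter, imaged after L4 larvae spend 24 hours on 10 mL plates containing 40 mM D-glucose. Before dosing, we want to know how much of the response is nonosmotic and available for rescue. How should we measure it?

The tempting comparator, L-glucose, resembles loaded MR1 in being a close copy with a reputation earned in other assays. Although unmetabolized, it lowers this reporter, which equimolar sorbitol does not. The immunologist who assumes a silent control overstates specificity. We, by subtracting an active one, would understate the glucose response and might abandon a usable assay.

A blank alone cannot settle this, because any solute adds osmolarity. Use L-glucose to test metabolism and sorbitol to test osmotic load. Spread 400 µL of water, or of 1 M D-glucose, L-glucose or sorbitol, and dry for a day before seeding. Assuming that effects add, sorbitol minus water is osmotic, L-glucose minus sorbitol is shared by the glucoses, and D minus L is specific to D-glucose. Judge rescue against the last two combined.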